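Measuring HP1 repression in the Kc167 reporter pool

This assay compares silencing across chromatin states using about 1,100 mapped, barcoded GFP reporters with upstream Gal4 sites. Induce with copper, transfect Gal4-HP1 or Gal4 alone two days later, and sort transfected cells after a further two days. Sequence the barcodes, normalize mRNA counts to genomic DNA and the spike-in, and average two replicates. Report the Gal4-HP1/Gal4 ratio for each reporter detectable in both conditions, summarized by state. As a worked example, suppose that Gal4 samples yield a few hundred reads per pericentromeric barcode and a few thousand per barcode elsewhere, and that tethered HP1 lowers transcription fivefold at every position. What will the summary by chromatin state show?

Let's follow a weak reporter and a strong one. A pericentromeric barcode with about 300 reads falls to about 60 on the same scale, while one elsewhere falls from 3,000 to 600. Both ratios are 0.2.

We might worry that requiring detection in both conditions discards the most repressed pericentromeric reporters, making that state look resistant. That would need counts near the detection limit. At 60 reads, counting noise is roughly 13%, and dropout is negligible. Only an unusually weak tail would be lost.

Next, we ask whether uniform repression disappears during normalization. It would if we used only library shares, but the spike-in preserves the absolute change, while genomic DNA corrects for barcode abundance.

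Finally, we have RNA made before transfection. It would need to persist for a day or more to blunt the result substantially. With likely turnover in hours, any carryover should be small and similar across states, since the transcripts are nearly identical.

So we expect a flat summary, with every chromatin state near a Gal4-HP1/Gal4 ratio of 0.2, or −2.3 in log2. The pericentromeric group will show somewhat more scatter around essentially the same centre.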